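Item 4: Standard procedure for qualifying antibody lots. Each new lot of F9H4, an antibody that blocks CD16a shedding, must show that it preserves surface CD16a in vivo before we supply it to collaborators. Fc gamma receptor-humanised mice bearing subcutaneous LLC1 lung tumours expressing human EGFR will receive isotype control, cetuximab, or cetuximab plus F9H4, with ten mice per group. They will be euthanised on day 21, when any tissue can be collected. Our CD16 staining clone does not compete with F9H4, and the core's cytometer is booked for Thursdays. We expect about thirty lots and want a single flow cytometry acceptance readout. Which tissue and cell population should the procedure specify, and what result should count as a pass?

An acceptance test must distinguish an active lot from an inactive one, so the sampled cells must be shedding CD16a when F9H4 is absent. That requirement does not establish that blocking shedding will raise the measured signal. Could anything else lower CD16a in the same cells? Surface abundance also depends on synthesis and uptake, both of which may change during weeks of treatment inside a tumour. The site with the most target engagement could therefore be the hardest to interpret.

Neither the direction of that effect nor the suitability of blood follows from principle; both are experimental findings. An effective combination can leave tumour NK cells and macrophages with less CD16a, and the mechanism remains unresolved. Blood NK cells tend to give the needed pattern, with a fall under cetuximab that F9H4 prevents. Blood monocytes have no such fall. Support is confined to a narrow set of conditions, so one run with material of known activity is a useful check.

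Specify blood NK-cell CD16a as the sole acceptance readout. A pass requires cetuximab to lower it against isotype and the new lot to prevent that decrease, significantly exceeding cetuximab alone. Confirm this window with a reference lot first, as an untested threshold risks rejecting active antibody.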